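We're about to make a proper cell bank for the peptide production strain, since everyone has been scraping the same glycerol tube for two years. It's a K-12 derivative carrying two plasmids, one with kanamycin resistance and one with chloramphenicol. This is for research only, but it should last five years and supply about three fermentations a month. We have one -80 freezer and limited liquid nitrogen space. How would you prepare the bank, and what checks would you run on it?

I'd make a two-tier bank from one verified colony: about 20 master vials and 220 single-use working vials, covering 180 runs plus spares.

1. Streak the old stock on kanamycin (50 µg/mL) plus chloramphenicol (25 µg/mL). Test four to six colonies for production, since two years of scraping may have favoured poor producers. Keep the old tube.
2. Grow a good clone with both antibiotics, without inducer, to an OD600 of about 1. Add 0.5% glucose if the promoter is lac-based.
3. Add sterile glycerol to 15%, dispense 1 mL per cryovial and freeze at -80.
4. Expand one master vial the same way for the working bank.

Sequence both whole plasmids from the master, and ideally the genome. For each bank, thaw vials from the start, middle and end of filling and check:

1. Viability, expecting around 10^8 CFU/mL.
2. Purity on nonselective agar.
3. Plasmid retention, by patching 100 colonies from nonselective plates onto each antibiotic, aiming for at least 95%.
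4. Phage, by spotting filtered supernatant on a sensitive K-12 lawn.
5. Titer and peptide mass in a test expression.

Repeat viability, retention and titer yearly. Keep the working vials at -80, and split the masters between liquid nitrogen and another building's freezer. If space is tight, make 75 working vials at a time.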